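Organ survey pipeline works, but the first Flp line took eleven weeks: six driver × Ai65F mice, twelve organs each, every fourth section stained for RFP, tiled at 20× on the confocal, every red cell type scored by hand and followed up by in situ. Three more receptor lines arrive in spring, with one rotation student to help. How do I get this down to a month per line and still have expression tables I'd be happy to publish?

Screen quickly, and save the confocal and in situs for the hits. I would use four mice per line, two of each sex, plus one reporter-only control. Survey all twelve organs in each, but take only three to five spaced levels per organ, with several organs per block. Keep closer spacing for small or regionally varied structures, and bank the spare sections.

Image native tdTomato at 10× on a slide scanner or widefield, adding anti-RFP to confirm faint or negative organs. Score cell types as absent, sparse, moderate or abundant against reference images, and report how many mice showed each. First, subsample your finished line this way to see what you would have missed.

Score the control before choosing hits, matching reporter copy number, staining and exposure. Ai65F can label vessels in the gut, bladder and trachea without Flp, so mark any shared labeling as background and skip its follow-up.

Limit in situ to unexpected Flp-dependent populations and those central to the paper, in one batch per line. Count unlabeled cells too, since a line can miss most expressing cells in some tissues. Give reporter labeling and confirmed adult expression separate columns, marking untested entries, because Ai65F also records developmental expression.

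Allow a week each for collection, cutting and scanning, scoring, and validation. The student can cut and scan while you identify cells, with both of you scoring a subset independently. Set up crosses as soon as the lines arrive, since breeding will take longer than the survey, and fix two spare mice per line in case animals disagree.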